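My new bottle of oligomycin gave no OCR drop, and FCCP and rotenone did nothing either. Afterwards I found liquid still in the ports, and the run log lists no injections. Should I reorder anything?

No, don't reorder anything. Liquid in the ports and no injections in the log mean the drugs never reached the cells, so your new oligomycin hasn't been tested yet.

Most likely the protocol had measurement cycles but no injection steps. Open the template you ran and check that each port has its own injection, or start from the standard Mito Stress Test template. You want three baseline cycles, then oligomycin from A, FCCP from B and rotenone (usually with antimycin) from C, with three cycles after each.

If the steps were there, check whether the run was stopped early or logged an error. You can test the injector without cells by loading dye into a spare cartridge and running a short protocol. If the ports stay full despite programmed injections, send the run file to the manufacturer's support.

For the repeat, use fresh cells, a newly hydrated cartridge and fresh dilutions from your existing stocks. About 1.5 µM oligomycin, your titrated FCCP dose and 0.5 µM rotenone are usual final concentrations. Fill each port you use across the whole plate, including background wells, so the pressure delivers evenly. Stay for the first injection, about 20 minutes into the measurements, and check that OCR falls.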